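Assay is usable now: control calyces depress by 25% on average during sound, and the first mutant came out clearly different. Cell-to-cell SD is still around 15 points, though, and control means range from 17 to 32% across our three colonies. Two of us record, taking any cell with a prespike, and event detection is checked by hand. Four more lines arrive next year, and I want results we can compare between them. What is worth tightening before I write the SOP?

Tighten the control design first. Your colonies differ by as much as a plausible mutant effect, so compare each line with its own wild-type littermates, interleaved and blind to genotype. Compare lines through the genotype by line interaction in a mixed model, with animal as a random effect.

Next, record 30 to 60 seconds of spontaneous activity in every cell. Fast-firing calyces are probably already depressed before sound starts, which may explain some of both the scatter and the colony differences. Keep taking all rates and report results with and without that covariate, since a mutation could itself change firing. Plan separate comparisons below and above about 20 Hz, as pooling can dilute an effect in quiet cells.

Check each line's background too, and standardise on C57BL/6J at 30 to 60 days where possible. Hybrids with 129 can fire faster spontaneously and show little depression, so pilot other backgrounds early enough to backcross.

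Fix the age range, anaesthesia, temperature, level above threshold, burst duration, recovery interval and analysis windows. Add quality limits beyond the prespike, such as a minimum signal-to-noise ratio and under 20% baseline drift. Both of you should record both genotypes and independently score the same ten files, watching for missed small EPSPs, which make depression look weaker.

With an SD of 15, 80% power takes about 17 independent cells per group for a 15-point difference, or 36 for 10 points. Clustering within mice raises that, so favour more animals with two or three cells each. Comparing effects between lines needs roughly twice as many. Allow for perhaps only a third to a half of cells being quiet.

Finally, freeze the code and keep a reference dataset to rerun after every change.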